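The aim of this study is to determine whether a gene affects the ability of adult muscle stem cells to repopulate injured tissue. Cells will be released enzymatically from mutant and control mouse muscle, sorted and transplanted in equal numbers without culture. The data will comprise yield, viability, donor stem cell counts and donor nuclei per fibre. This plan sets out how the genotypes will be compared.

A quick comparison could mistake different tolerance of isolation for different regenerative capacity. Enzymatic dissociation itself triggers p38 and JNK, which compromise survival and engraftment. Giving both genotypes the same long digestion does not guarantee equal damage.

All primary preparations will therefore contain 10 µM SB202190 and 2.5 µM SP600125 from mincing to collection at the sorter, with tenfold lower concentrations in harvest and wash buffers. Digestion at 37 °C will last 40 minutes. At the midpoint, freed cells will go into ice-cold buffer with both inhibitors, and the remaining tissue will receive fresh digestion solution.

Parallel DMSO-only preparations will verify protection. Treated cells should show reduced phospho-HSP27 and phospho-c-JUN after digestion, with higher Pax7 and Calcr and lower Myod1 and Cdkn1a transcripts after sorting. Fos induction and the initial loss of PAX7 protein will persist, so we will not describe the cells as truly quiescent.

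We will compare graft outcomes using the donor mouse as the replicate. Because support for the engraftment benefit is still modest, we will also graft DMSO-only cells from each genotype.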